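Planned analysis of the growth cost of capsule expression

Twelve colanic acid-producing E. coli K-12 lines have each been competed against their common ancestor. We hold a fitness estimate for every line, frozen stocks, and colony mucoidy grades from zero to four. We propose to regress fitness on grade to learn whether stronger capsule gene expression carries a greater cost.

The only measure of expression in this design is colony appearance. Mucoidy can be governed by how much polymer leaves the cell, so a highly expressing line with attached capsule may receive a low grade. That could hide or even reverse the fitted relationship. We will replace the predictor before fitting anything.

Lines will be regrown in the competition medium at the competition temperature, and sampled in exponential and stationary phases. Attached capsule can also prevent pelleting, so we will first compare mid-depth turbidity before and after spinning 1 ml at 3,300 × g for 10 minutes. If any line stays cloudy, RNA will be prepared from whole culture for all lines.

We will quantify *wza* by RT-qPCR relative to 16S rRNA and then to the ancestor, using *rprA* to corroborate Rcs activation. Fitness will be regressed on log expression for each phase.

Evidence connecting strong activation with attachment is slight, so low grades will not be taken to mean high expression. Until transcripts are measured, the cost of expression remains undetermined.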